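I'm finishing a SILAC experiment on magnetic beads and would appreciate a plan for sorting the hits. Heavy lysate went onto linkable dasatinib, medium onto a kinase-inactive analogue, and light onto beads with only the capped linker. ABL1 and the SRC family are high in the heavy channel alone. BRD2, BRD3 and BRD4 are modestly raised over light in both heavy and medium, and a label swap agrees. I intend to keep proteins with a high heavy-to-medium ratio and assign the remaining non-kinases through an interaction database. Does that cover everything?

That filter would discard BRD2, BRD3 and BRD4 as background when they may be real targets. A change that abolishes kinase binding can leave bromodomain binding intact, so equal heavy and medium signals are compatible with both compounds binding them.

First, recalculate enrichment as heavy over light, since your linker-only beads define background.

Next, list all three as putative direct binders, with indirect capture not excluded. Many different kinase inhibitors enrich this family, including VI16743 and, more weakly, linkable dasatinib, although for these two the evidence stops at enrichment. You need not find an acetyl-lysine mimic in the compound. Nor should a database link to CDK9 override the label, even if you detect that kinase, because BRD2 and BRD3 lack BRD4's C-terminal recruiting motif.

Finally, use your channels for competition on the dasatinib beads. Compare vehicle, a BET inhibitor and MgATP over several doses, checking that any suspected carrier kinase actually leaves. Proteins that withstand its removal but yield to the BET inhibitor are probably bound directly. Free dasatinib alone would remove targets and passengers alike.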